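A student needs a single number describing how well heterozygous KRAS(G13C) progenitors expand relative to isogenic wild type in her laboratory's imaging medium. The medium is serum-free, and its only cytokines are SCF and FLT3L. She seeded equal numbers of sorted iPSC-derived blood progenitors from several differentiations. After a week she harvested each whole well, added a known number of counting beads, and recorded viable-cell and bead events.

Suppose a tube holds N viable cells and B beads. The cytometer samples a fraction f of the mixed suspension, recording V = fN cells and b = fB beads. Eliminating f gives N = V × B / b.

Each well began with N₀ cells. With average division rate g and death rate d, N = N₀ exp[(g − d)t]. Equal inputs cancel, so R = N(mutant) / N(wild type) reflects the difference in net growth. BCL-xL in survivors supplies neither rate and cannot replace counts.

Both rates depend on cytokines. These mutants cycle and survive better in SCF plus FLT3L but fall behind wild type with IL-3, so R misleads when carried between those conditions. Here IL-3 is absent, and the question concerns only the medium she used. The ordinary ratio answers it.

She should calculate R for each differentiation and report its geometric mean and confidence interval, naming the medium. Laboratories disagree about the cytokine pattern, so check whether that interval actually lies above one before claiming an advantage.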